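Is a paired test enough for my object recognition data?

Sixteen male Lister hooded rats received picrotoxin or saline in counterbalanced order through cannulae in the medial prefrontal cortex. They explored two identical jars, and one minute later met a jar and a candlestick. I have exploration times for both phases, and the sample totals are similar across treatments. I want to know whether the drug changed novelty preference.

Go ahead with a paired test on (novel − familiar)/(novel + familiar). The reading becomes doubtful when picrotoxin enters the ventral hippocampus, where even a supposedly subconvulsive 100–150 ng per side can cause seizure-related signs in most rats and reduce sampling. Either could pass for forgetting. Your cannulae are prefrontal, where such signs are not expected, and your rats sampled equally, so the ordinary comparison answers your question. Results are mixed between laboratories, so glance through your session notes for shaking as you write up.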